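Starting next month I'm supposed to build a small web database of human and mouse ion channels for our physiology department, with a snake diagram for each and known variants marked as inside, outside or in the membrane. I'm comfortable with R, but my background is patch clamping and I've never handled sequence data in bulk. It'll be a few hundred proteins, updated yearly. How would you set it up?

I'd build a static website with R and Quarto, using UniProt for sequences and topology and Protter for snake diagrams. A few hundred proteins updated yearly need no database server, and static pages need almost no maintenance.

1. Take the channel list from the IUPHAR/BPS Guide to Pharmacology, which provides families and human and mouse UniProt accessions. Decide early whether to include auxiliary subunits.
2. Fetch sequences and features from the UniProt REST API with httr2. Keep the transmembrane, intramembrane and topological domain annotations, and use accessions as your keys.
3. Get human variants from UniProt first, then add ClinVar missense variants with their classification and review status. Mouse coverage will be much thinner, and transferring positions between species requires an alignment.
4. Keep three tables, for proteins, segments and variants. Assign locations by joining each variant position to its segment, which dplyr's join_by can do with between.
5. Generate diagrams through Protter's web interface or API, supplying your topology and variant positions, and save the SVGs locally.
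6. Render one page per channel from a template, add a searchable DT index, and host it on GitHub Pages or a university server.

The main trap is numbering, because clinical variants often use a different isoform from UniProt's canonical sequence. Check that every variant's reference amino acid matches your sequence, and set mismatches aside for remapping.

Give pore loops their own category, since they enter the membrane without crossing it, and check how they are drawn. Prediction programs often mishandle these and S4 segments, so use them only to fill gaps, label those entries as predicted, and compare with structures where available. Even a program with good overall accuracy can repeat one mistake across a family of similar sequences. Which does best varies and is hard to foresee, so first check two or three, such as DeepTMHMM and TOPCONS, on channels of known structure from the family concerned. Many UniProt topologies are predictions too, so inspect any unexpected helix counts.

Start with five channels you know well, such as Kv1.2, Nav1.5 and CFTR, so you can spot errors. Keep the scripts in Git with renv, dated downloads and a separate file of manual corrections, making each update a rerun. Shiny is only worth the hosting if colleagues need to plot their own variants.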